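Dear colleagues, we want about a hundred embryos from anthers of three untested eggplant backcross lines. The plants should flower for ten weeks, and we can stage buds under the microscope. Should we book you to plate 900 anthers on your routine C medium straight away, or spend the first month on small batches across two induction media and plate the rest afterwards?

The first option commits several unknowns to one default. Each may have its own working range, and those that miss the default will look useless however often you repeat the test. DNA-based sensors show this: a strand that binds its target can give no signal at one temperature and a clear one at another, probably because its unbound shape changes.

Your lines are the candidates, and our medium is the fixed setting. A mismatch could cost you the flowering season and get good lines labelled unresponsive.

Take the second option. Some eggplant genotypes make only callus on C medium but direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. This is unexplained and known from one family. Send 90 staged anthers per line, enough for three replicates of 15 on each medium. We will count embryos separately from callus, then scale up each line wherever it gives more normal embryos.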